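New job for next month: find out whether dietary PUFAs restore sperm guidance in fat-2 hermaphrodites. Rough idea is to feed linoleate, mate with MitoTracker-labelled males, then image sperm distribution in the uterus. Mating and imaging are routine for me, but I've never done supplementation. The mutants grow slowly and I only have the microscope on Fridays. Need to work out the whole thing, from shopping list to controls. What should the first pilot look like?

Keep the pilot to four groups: fat-2 and N2, each with and without 0.2 mM linoleate, all mated to males raised on ordinary food. Aim for 20 mated animals per group.

1. Order 100 mg of sodium linoleate and Tergitol NP-40, check your MitoTracker supply, and start expanding fat-2 now.

2. About two weeks before imaging, make NGM with 0.1% Tergitol and split it at 55°C. To one half, add 200 µl of fresh 100 mM aqueous linoleate (30 mg/ml) per 100 ml. Dry for a day, seed with OP50 and leave for two days. Keep plates dark and refrigerate spares to slow oxidation.

3. Raise the worms on these plates from eggs at 20°C. Start fat-2 cohorts daily from seven to four days before imaging, and N2 four and three days before. Staggering matters because linoleate will probably speed up the mutants.

4. On Thursday, pick L4s from whichever cohorts match in stage onto the same diet. Label one pool of males and let them recover overnight.

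5. On Friday, mate on plain plates so that the males aren't supplemented. Separate the hermaphrodites, rest them for an hour and image them coded, offsetting the groups to keep that interval constant.

6. Divide the uterus into thirds and score the fraction of sperm in the third nearest the spermatheca. Expect roughly 80 to 90% in N2, and clearly less in untreated fat-2. Record oocytes and embryos too, since a poorly developed germline can itself impair guidance.

If rescue is clear, repeat on two more Fridays with fresh plates. Then try feeding for only 24 hours from L4, which helps separate guidance from improved development. If it fails, compare 0.1 and 0.3 mM and add an arachidonate group to bypass the conversion steps. Faster growth on linoleate is a handy sign of uptake, so if growth is also unchanged, suspect the plates first.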